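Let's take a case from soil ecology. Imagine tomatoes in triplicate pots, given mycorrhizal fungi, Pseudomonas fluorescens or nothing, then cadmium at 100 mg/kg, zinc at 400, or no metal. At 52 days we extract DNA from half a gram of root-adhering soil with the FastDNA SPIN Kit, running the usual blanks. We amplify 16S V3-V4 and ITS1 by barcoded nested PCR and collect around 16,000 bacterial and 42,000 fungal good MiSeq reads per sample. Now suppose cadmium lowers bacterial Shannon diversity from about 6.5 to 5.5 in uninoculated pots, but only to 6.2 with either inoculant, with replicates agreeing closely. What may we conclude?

We may conclude that, under these conditions, cadmium reduces bacterial diversity in the soil around tomato roots, and that either inoculant leaves the community substantially more diverse under that exposure. Relative to 6.5, the shortfall is about 1.0 Shannon unit without inoculation and 0.3 with it.

Because the index is logarithmic, these are sizeable differences. Assuming natural logarithms, we can convert them to the number of equally abundant types that would give the same value. We get roughly 670 without metal, 240 with cadmium alone and 490 with cadmium plus an inoculant. Close agreement among replicate pots makes chance variation an unlikely explanation.

We might wonder whether 16,000 reads are enough for soil, which holds thousands of bacterial types. We will certainly miss many rare ones, and that would matter if we wanted a complete species count. Shannon diversity, however, weights types by their relative abundance, so very rare ones contribute little. A type making up just 0.1% of the community should still appear about 16 times. With a few thousand types, we would expect the index to be underestimated by something on the order of 0.1. That bias runs in the same direction in every treatment at similar depth, and it is slightly larger in the richest communities, so it would tend to narrow our gaps. It cannot account for a drop of 1.0 or an inoculant advantage of 0.7.

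The index does not tell us which bacteria benefit or how the inoculants act, but it does answer the question about diversity. In these pots at 52 days, both mycorrhizal fungi and Pseudomonas fluorescens offset much of the loss caused by cadmium.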